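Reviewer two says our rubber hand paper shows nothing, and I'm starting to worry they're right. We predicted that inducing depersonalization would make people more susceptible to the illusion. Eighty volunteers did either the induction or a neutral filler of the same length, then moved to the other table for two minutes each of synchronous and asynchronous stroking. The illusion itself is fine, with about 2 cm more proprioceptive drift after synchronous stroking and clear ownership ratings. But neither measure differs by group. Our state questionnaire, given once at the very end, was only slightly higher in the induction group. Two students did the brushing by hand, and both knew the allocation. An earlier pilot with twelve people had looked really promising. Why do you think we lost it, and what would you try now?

My best bet is that the induction wore off before or during the stroking. These states often fade within minutes, and changing tables and being touched could both ground people. Your final questionnaire fits that, although it could also mean the induction never took, or that both groups rose. What was the filler? Passively watching a neutral video alone in dim light can itself cause some depersonalization, which would narrow the gap.

There may also have been little to lose, since twelve people can easily produce a misleading effect, and forty per group only reliably detects about d = 0.63. Unblinded brushing needs fixing, but would more likely favour your prediction.

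Before rerunning, test about twenty people, split between induction and filler, with a few state items at baseline, immediately afterwards, after the move, and two and five minutes later. A rise followed by a drop means decay. No rise means you need a stronger induction, such as prolonged dot staring or mirror gazing. If the filler group rises too, try having them read a factual article, and score depersonalization separately from absorption, which reading can still raise.

Then induce at the rubber hand table, top up before each counterbalanced block, check state each time, and use a blinded brusher with paced strokes. Allow about 100 per group for d = 0.4. If the state won't last, compare high and low trait scorers, accepting that this is correlational.

For the reviewer, report the group by synchrony interaction with its confidence interval, and concede that the weak manipulation check leaves the hypothesis unresolved. If stroking order was counterbalanced, check whether the first block shows a group difference, labelled as exploratory.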